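Does a faint recording mean that little is going on? In the chinchilla cochlea, we test hair cells by suppressing their response to one tone with another. Choose similar frequencies and the result is tiny, because the selected cells produce opposing currents. Any instrument that adds many sources can conceal what some are doing.

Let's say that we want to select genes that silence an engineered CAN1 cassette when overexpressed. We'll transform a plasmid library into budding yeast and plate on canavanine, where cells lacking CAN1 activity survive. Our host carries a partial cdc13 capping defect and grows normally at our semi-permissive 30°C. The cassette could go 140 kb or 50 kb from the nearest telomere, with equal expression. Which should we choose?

Both look safe if we trust growth, but growth adds up many cells, and an exceptional few get lost in the addition. Think of the flask as our electrode. The comparison isn't exact, since these cells are outvoted and nothing cancels, and our aim is to avoid their contribution. They are the ones whose uncapped chromosomes lose one strand over a long distance. Selection will recover their mutated cassettes, and we'll waste time chasing those colonies as silencing hits.

You cannot infer short resection from normal growth. Hypermutable single-stranded DNA can extend over 70 kb, giving about four times the mutation rate at 50 kb, while the excess vanishes by about 90 kb. So choose 140 kb. Those distances belong to one allele and arm, so before screening, grow twelve empty-vector cultures each of your host and a matched CDC13 strain at 30°C, select at 23°C, and check that their mutation rates agree.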